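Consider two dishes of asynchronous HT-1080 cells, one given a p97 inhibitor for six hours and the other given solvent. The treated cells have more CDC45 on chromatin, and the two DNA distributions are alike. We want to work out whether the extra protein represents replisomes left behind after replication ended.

DNA distributions arise because cells populate phases according to their relative durations. Slowing every phase equally, as p97 inhibition appears to, therefore preserves the distribution while stalled forks retain CDC45. Detecting movement requires a marked cohort. Pulse with EdU before treatment, wash, and measure undivided labelled cells at zero, three and six hours. Their DNA runs between two peaks, giving position = (mean DNA − G1 peak)/(G2 peak − G1 peak). Controls should rise from about 0.5 towards 1. If treated cells lag, their extra CDC45 cannot be assigned solely to terminated replisomes.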